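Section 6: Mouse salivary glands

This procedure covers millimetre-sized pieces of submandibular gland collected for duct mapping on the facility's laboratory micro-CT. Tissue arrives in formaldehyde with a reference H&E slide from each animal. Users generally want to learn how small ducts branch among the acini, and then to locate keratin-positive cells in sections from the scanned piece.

1. Begin with a narrow, unstained paraffin core, a long scan, drift correction and phase retrieval. Quick whole-block scans tend to lose the faint contrast between tissue and wax.
2. Check the slices against stained sections of that core, since other laboratories' mixed results cannot predict ours. If ducts are traceable, keep using paraffin.
3. Otherwise, try freeze-drying unstained spares, because air roughly triples the density step at protein boundaries. Support is limited and comes from liver, so glands need their own validation, including acid strength and timings.
4. Acidify fixed tissue with acetic acid. Wash in phosphate-buffered saline, then ultrapure water to clear salts. Dehydrate in ethanol, snap-freeze and lyophilise to constant mass in an ethanol-compatible dryer.
5. Scan it rigidly mounted in a dry, closed, thin-walled holder. Keep glue out, since filled pores lose contrast.
6. Compare sizes before and after drying, and inspect for cracks and ice damage. Liver can shrink to about 30% of its volume while largely retaining its architecture, but glands may differ.
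7. Rehydrate, embed in paraffin and stain alongside a conventionally processed neighbour, because keratin staining needs confirming.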